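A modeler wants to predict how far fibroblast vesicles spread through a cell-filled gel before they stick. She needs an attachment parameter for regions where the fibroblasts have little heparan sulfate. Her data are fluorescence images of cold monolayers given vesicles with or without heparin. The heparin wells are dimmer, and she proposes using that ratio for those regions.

Background-corrected fluorescence per cell is F = kB, where k is vesicle brightness and B is the number bound. Heparin can lower B whether native heparan sulfate anchors or obstructs vesicles, so her ratio cannot supply the parameter.

Heparinase digestion gives R = F(digested)/F(mock) = B(digested)/B(mock), provided k is constant and nothing saturates. Stripping fibroblasts or their vesicles can make R about 2 to 2.5. She should therefore set gain on digested cells, allow fivefold headroom, and scale attachment by exp(mean(ln R)) across paired repeats. Findings differ elsewhere, so she must measure R herself.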